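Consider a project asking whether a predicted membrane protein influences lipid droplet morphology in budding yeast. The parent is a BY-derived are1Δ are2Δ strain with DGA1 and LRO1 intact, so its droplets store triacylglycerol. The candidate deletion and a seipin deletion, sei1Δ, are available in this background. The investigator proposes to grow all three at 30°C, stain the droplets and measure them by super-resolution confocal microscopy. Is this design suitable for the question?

The usual approach is to score droplets after growth at 30°C, and its flaw appears in yeast that store only steryl esters. Their droplets can be so few and small at that temperature that even seipin loss looks mild, which makes a negative result weak. Such cells are better grown at 37°C, where droplets are more numerous and the seipin defect is pronounced, probably in part because they hold more steryl ester.

The parent in this project stores triacylglycerol. In triacylglycerol-only yeast, as in wild type, 30°C is adequate for scoring seipin defects, and warming does not strengthen them. The investigator can therefore follow the ordinary procedure.

1. Inoculate overnight precultures of the three strains at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose. Use one batch of medium throughout, since inositol supply can influence droplet morphology.
2. Shake at 200 rpm and 30°C for 24 hours, and check viability.
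3. Stain with 1 µg/mL BODIPY 493/503 and image every strain with the same settings.
4. Separate touching droplets by watershed and measure objects with circularity 0.8–1.0. Examine the excluded objects as well, because the filter may remove the very clusters that mark an abnormal strain.
5. Plot complete size distributions in 0.05 µm bins. A strain with an excess of both tiny and supersized droplets can have an unremarkable mean.
6. Confirm that sei1Δ differs clearly from the parent, and then compare the candidate with both, using independent cultures to check reproducibility.

A reproducible departure from the parent indicates that the gene affects droplet morphology in these cells. A match to the parent, beside a clearly abnormal seipin control, is an acceptable negative, although a subtler defect could escape detection. The design is suitable, and the work should proceed at 30°C as proposed.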